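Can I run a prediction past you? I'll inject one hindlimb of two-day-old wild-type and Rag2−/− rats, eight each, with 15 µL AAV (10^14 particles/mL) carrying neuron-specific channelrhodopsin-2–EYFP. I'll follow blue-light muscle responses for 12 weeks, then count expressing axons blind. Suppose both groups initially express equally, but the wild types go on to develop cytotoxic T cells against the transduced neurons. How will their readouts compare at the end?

Let's start with the amounts. We are giving 1.5 × 10^12 particles to a pup of roughly 7 g, a generous dose for the hundreds of motor neurons supplying the injected muscles. The animal will grow perhaps thirty- to fiftyfold, so could expression fade in both groups? Motor neurons don't divide, so they keep their AAV episomes and continue making protein as their axons lengthen. Thicker tissue will reduce the blue light reaching the nerve, and skin-surface stimulation may weaken, but that affects both groups and leaves the axon counts untouched.

Next we set the immune clock against the experiment. Neonatal exposure can favour tolerance, but we have supposed that cytotoxic T cells do develop. Once primed, they act over days to weeks, and we have twelve weeks. Motor neurons can display peptides on MHC class I, particularly during inflammation, and their axons extend outside the central nervous system. Protection would have to be nearly complete to erase the difference, which is unlikely. Rag2−/− rats retain innate immunity but lack mature T and B cells, so they cannot mount this attack.

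We might also wonder whether the T cells recognize EYFP, since it is as foreign as channelrhodopsin. That is quite possible, but the two form one fusion protein in the same neurons. Killing or silencing those cells removes both the fluorescence and the light response, whichever part supplied the peptide. It limits our ability to blame channelrhodopsin specifically without changing the comparison.

At twelve weeks, then, we expect the wild types to have markedly fewer expressing axons and weaker or absent light-evoked muscle responses, with higher thresholds where responses remain. The Rag2−/− rats should retain substantially more expressing axons and remain responsive, given adequate light at the nerve. That pattern would support loss of expression driven by adaptive immunity.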